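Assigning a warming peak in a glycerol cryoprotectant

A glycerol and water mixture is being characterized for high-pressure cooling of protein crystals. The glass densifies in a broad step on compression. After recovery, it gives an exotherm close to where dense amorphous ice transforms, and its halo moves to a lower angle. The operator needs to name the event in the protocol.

Possible causes: Polyamorphism and simple relaxation can both produce all three signs.

Action: Pressure-anneal the glass, scan just past the exotherm without crystallizing, anneal, cool, and rescan. Compare with concentrated glycerol solution. Distinct glass transitions for the dense and expanded states support polyamorphism. One shared large transition resembling the reference indicates relaxation. A large rescan step is insufficient, so confirm that the first scan has lost its lower transition.

Caution: The crossover may lie around 10–15 mol %, but laboratories differ. Check your own concentration series, and follow the halo every 2 K.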